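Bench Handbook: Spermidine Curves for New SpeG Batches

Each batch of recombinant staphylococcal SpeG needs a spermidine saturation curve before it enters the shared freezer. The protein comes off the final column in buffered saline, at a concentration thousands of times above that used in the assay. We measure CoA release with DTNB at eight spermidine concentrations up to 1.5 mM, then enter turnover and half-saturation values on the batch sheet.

This protein arrives without polyamine, which also binds between its subunits. Assayed that way, it can seem roughly a thousandfold less efficient.

1. Store it with 4 mM spermidine and make the 40× stock with 0.4 mM, because continuous exposure appears to prime it.
2. Dilute twentyfold into twice each test concentration, counting 10 µM final carryover to keep concentrations accurate.
3. Pre-incubate until rates stop changing, since the required time is unknown.
4. Add an equal volume of 2 mM acetyl-CoA last, so priming precedes turnover.
5. Include matched unprimed wells, because priming's exact contribution is uncertain.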